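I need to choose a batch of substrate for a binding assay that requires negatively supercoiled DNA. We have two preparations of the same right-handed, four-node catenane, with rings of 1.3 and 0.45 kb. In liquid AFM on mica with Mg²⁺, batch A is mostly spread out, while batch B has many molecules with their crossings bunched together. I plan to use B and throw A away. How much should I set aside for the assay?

Keep both for now, because A may be the supercoiled batch. Small supercoiled rings lose most plectonemic crossings on mica with Mg²⁺. Right-handed linking induces positive writhe, which can fold a nicked ring into a cluster, whereas negative supercoiling resists that fold. Nick an aliquot of each batch and image it beside untreated material, including nicked and supercoiled unlinked plasmids to confirm the crossing loss. If nicking makes A more clustered, it was probably supercoiled. This behavior is established for only one geometry, so confirm by gel before allocating either batch.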